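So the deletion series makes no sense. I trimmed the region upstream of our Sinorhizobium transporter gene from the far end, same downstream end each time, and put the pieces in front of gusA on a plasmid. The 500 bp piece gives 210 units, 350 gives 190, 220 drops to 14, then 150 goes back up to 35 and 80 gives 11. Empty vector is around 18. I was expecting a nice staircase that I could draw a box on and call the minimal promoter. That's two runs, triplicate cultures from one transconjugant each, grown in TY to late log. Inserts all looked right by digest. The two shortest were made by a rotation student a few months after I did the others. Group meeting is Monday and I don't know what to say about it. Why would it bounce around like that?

It probably isn't bouncing in any meaningful way. With the empty vector at 18, values of 14, 35 and 11 are all near background, which each insert can itself shift up or down. So you have one clear step: something needed for most of the activity lies between 350 and 220 bp, or spans the 220 endpoint.

The 35 has a few plausible explanations:

- Clone variation is likeliest, since triplicates from one transconjugant only repeat that clone's quirks. Assay three or four independent transconjugants per construct together.
- The new vector junction may create a weak promoter, or the student's constructs may differ in backbone or sequence. Whole-plasmid sequencing will catch what digests miss. Rebuild with a different junction if the bump persists.
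- A weak proximal promoter could be uncovered by deleting a repressor site, but I'd pursue that only if the bump survives rebuilding. Then point-mutate the candidate -10 element in that same fragment and look for a drop, since the empty vector is too rough a baseline to settle it.

On Monday, plot both runs with a line at the vector level and say that 350 bp retains nearly full activity while the shorter pieces are near background, with weak activity unresolved. Label the 350 to 220 interval "required for full expression in TY", since it could hold either the core promoter or an activator site.

Next, make 320, 285 and 250 bp deletions, trim from the downstream end too, and map the start by 5' RACE. That will give you your minimal promoter box.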